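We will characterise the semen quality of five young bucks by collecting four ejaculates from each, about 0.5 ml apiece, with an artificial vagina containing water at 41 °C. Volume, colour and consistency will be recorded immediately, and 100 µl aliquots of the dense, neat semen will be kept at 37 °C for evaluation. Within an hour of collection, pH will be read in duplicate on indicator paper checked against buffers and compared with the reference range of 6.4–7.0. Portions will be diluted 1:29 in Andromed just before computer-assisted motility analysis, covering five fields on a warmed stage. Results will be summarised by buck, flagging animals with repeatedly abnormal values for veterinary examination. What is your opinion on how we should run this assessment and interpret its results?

Let's follow the semen from the buck to the paper. Brief contact with an artificial vagina at 41 °C is normal, and we record volume and appearance straight away. Then we hold it neat at 37 °C, with roughly two to four billion sperm per millilitre, plenty of fructose and no added buffer. Such a dense suspension quickly uses up its oxygen and converts fructose to lactic acid, which stays in the tube.

Is that enough to matter? Our reference range is only 0.6 units wide, so a healthy ejaculate starting at 6.7 needs to lose just over 0.3 to be flagged. At this density and temperature, a fall of several tenths within an hour is a reasonable rough expectation. Escaping carbon dioxide pushes the other way, but is unlikely to keep pace. Checking the paper against buffers will not help, because the sample really has changed. Worse, the densest, most active ejaculates acidify fastest, so our best bucks could be flagged repeatedly.

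The sperm destined for motility analysis share that wait. Acid accumulation and substrate depletion will slow them, and adding Andromed at the end may only partly restore movement. A few minutes should matter little, but delays approaching an hour could make the order of assessment look like a difference between animals.

We should therefore read pH at collection, ideally within five minutes, alongside volume and colour, using narrow-range paper or a microelectrode. We should dilute the motility portion immediately in prewarmed Andromed and analyse it at a fixed short interval, say ten minutes, recording times and sperm concentration. As written, the plan is likely to underestimate both fresh pH and motility. Low values from delayed samples should be checked on a fresh ejaculate, and only abnormalities that persist with prompt measurement should count towards veterinary referral.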